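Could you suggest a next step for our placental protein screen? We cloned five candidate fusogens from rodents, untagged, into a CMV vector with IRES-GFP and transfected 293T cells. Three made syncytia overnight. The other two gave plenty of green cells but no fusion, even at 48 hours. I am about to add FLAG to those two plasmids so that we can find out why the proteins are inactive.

First reclone all five untagged in one backbone, each alone on its transcript, and make your activity calls from those plasmids. A downstream IRES-GFP can make a weak fusogen look inactive. It may lower expression below a fusion threshold, which the separately translated GFP would not reveal. The evidence is limited and the cause unproven, so compare both formats at 18 and 48 hours. Adding FLAG now would keep the cassette and introduce a tag that can itself impair the protein.

Check transfection with a GFP plasmid in parallel wells. Include empty vector and a known fusogen, and disregard negatives if that fusogen fails. Stain nuclei and F-actin, then count syncytia. To rank activity, average two diameters per syncytium for at least 30 syncytia across four wells, and apply Kruskal-Wallis and Dunn's tests.

If a candidate repeatedly fuses only without the cassette, report it as fusogenic with construct-dependent detection. If both formats fail, report no detectable fusion under these conditions. That is the time to investigate expression and surface delivery.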